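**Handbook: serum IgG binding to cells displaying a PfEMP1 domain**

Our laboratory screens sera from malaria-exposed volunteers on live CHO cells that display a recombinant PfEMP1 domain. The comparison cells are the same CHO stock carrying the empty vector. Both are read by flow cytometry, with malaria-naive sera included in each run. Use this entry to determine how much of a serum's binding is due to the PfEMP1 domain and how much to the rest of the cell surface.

1. **Consider whether the comparison cells can display the target.** Parasite var knock-downs appear to retain surface PfEMP1, which inflates their baseline and calls for mild trypsin at 10 µg/mL or an SBP1 knockout. Empty-vector CHO cells have no var sequence and thus no PfEMP1 to remove. Use them without digestion.
2. **Harvest both cultures with enzyme-free buffer.** This preserves the displayed domain and keeps the two surfaces comparable.
3. **Stain them together at the same serum dilution.** Differences in handling would otherwise look like specific binding.
4. **Record the geometric mean fluorescence of live, single cells.** Dead cells take up antibody nonspecifically.
5. **Retain sera above the naive mean plus three standard deviations on the domain-bearing cells.** Ratios of weak signals are unstable.
6. **Subtract each cell line's naive mean.** Background can differ between the lines.
7. **Report (P − C)/P as the domain's share and C/P as the remainder.** Here P is the corrected signal on domain-bearing cells and C is that on empty-vector cells. Direct subtraction is valid because none of C comes from PfEMP1.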